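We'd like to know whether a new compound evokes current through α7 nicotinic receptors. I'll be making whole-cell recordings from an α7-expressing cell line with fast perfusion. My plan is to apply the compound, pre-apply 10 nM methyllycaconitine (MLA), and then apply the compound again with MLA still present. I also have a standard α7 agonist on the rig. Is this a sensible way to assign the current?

Yes, MLA suits this experiment. The difficulty with it arises when it is injected to block receptors in the brain. In mice, 10 mg/kg appears to occupy only around a sixth of them, and behavioral results differ among labs, so such regimens need checking before a failed block means anything. Your perfusion delivers MLA straight to the receptors, and in α7-expressing cells 10 nM blocks nearly all of an α7 agonist's current.

Record stable responses to the compound first, leaving enough wash time between pulses for recovery from desensitization. Pre-apply MLA, then repeat the same pulse in its continued presence. Wash it out and look for recovery, which helps distinguish block from rundown. Put your standard agonist through the same sequence as the routine positive control, and compare each response with that cell's own baseline.

If MLA removes the compound's current, assign it to α7. If the current persists while the standard agonist's is abolished, look for another source. Proceed with 10 nM MLA as planned.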